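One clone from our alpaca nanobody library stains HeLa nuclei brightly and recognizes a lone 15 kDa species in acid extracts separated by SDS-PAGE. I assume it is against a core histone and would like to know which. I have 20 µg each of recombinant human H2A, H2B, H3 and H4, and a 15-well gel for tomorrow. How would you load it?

Load extract, each histone alone, H2A with H2B, H3 with H4, and all four together. Keep mixtures equimolar and each histone's quantity fixed, around 0.5–1 µg, under your original running conditions.

The mixtures matter because a lone band can reflect binding exclusively to H2A–H2B, presumably re-formed on the membrane, leaving every single-histone lane blank.

Evidence for this is limited to one nanobody, so verify any pair-only result. Overlaying soluble partner should make a separately blotted histone reactive, and ELISA should show binding to the complex but neither component.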